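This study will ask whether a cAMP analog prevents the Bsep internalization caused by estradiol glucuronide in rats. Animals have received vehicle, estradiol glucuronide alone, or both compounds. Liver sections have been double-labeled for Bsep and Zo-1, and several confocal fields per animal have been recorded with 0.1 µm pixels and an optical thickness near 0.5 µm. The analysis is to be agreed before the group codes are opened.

**Primary outcome.** We will measure Bsep at the tight junctions relative to adjacent cytoplasm, excluding the canalicular center. At this optical thickness the center may contain microvilli or empty lumen, making low intensity ambiguous. Center ratios and inside/total fractions tend to blur group differences and could conceal partial protection. A balanced pair of junction peaks identifies membrane that is in focus.

**Sampling.** Profiles 8 µm long and 0.3 µm wide will be taken at right angles to straight, unbranched canaliculi. Longer pilot profiles will establish where Bsep levels off.

**Eligibility.** Only Zo-1 will determine inclusion. Peaks must lie 0.8–2.5 µm apart, with limits adjusted to our canalicular widths before decoding. Their heights must agree within 15%, since imbalance suggests tilt. The valley must be below 20% of the lower peak, and the tails must be flat. We will extract generously because only a few percent may qualify. Eligible profiles will be ranked with equal weight on symmetry and valley depth, and the best 20–30 per image retained.

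**Calculation.** Bsep will be summed over both sides in three zones:

- M spans 0.5 µm centered on each Zo-1 peak.
- N spans the next 0.5 µm outward.
- F spans 1 µm deeper in the cytoplasm.

The outcome is **M/(N + F)**. Because single profiles overlap widely between conditions, groups will be compared using animal means. Protection would appear as a higher ratio with both compounds than with estradiol glucuronide alone.

**Checks and limits.** The mean Zo-1 trace must show two symmetric peaks, vehicle animals should agree, and estradiol glucuronide alone should lower the ratio. Evidence for the ranking of measures is limited and the optical explanation is untested, so we will also report whole-profile variance. Images without two resolved junction peaks will not be scored.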